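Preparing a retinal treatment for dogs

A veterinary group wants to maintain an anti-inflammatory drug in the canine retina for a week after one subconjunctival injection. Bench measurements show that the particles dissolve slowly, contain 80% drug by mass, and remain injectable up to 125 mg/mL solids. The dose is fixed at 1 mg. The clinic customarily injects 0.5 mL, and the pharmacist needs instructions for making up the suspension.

Begin with the smallest reproducible volume. Its lower bound is dose/(drug fraction × maximum injectable solids concentration), here 10 µL. Inject posteriorly, having confirmed that the needle delivers the full dose. Although half a milliliter offers more scleral contact, a compact deposit can give several times the retinal concentration a week later. One unproven explanation is that spreading the particles increases their exposure to the conjunctival blood and lymph that carry drug away. Support is limited, so check in dogs by comparing both volumes with identical drug and excipient masses.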